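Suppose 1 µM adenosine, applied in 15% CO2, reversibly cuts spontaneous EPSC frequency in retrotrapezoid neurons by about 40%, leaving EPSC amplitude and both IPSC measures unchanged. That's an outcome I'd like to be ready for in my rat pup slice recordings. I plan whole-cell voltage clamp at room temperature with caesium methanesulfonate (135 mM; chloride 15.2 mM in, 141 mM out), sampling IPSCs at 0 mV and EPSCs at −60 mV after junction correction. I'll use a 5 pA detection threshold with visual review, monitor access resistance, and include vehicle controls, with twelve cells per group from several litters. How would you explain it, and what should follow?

First, could chloride currents be masquerading as EPSCs? Your solutions put the chloride reversal near −57 mV, leaving about 3 mV of driving force at −60 mV. A 50 pA IPSC at 0 mV would shrink to roughly 3 pA, below threshold, while glutamatergic currents nearly vanish at 0 mV. That separation is good, and leftover IPSCs could hardly explain a 40% fall when their own frequency is unchanged.

Fewer EPSCs of the same size point to less glutamate release with preserved postsynaptic responsiveness. Caesium also suppresses the recorded cell's potassium response. Since spontaneous events include spike-driven release, adenosine could be acting on terminals or quietening upstream neurons.

I'd read this as selective presynaptic suppression of excitatory input, probably through A1 receptors, which should reduce the drive to these neurons in high CO2. Next, test whether DPCPX blocks it, then record miniature EPSCs in tetrodotoxin. A persisting frequency drop would place the action at the terminals, whereas its disappearance would implicate spike-dependent release.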